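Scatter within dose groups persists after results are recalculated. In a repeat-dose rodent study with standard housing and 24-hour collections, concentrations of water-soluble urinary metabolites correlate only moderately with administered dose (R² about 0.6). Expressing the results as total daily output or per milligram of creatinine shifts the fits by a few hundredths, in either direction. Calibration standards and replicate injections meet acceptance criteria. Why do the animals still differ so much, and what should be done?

Urine dilution is unlikely to be the main cause, since neither correction helps much. Standard housing and 24-hour collection probably average out much of it already, and measured volume adds its own error, so small shifts either way are unsurprising even for water-soluble metabolites. My best bet is that the animals really differ in how much they take in or metabolize, although sample preparation remains untested. Standards and repeat injections mainly show that the instrument works.

Start with the dose received. With dosing in feed or water, intake, spillage and growth make nominal dose a poor predictor, particularly in shared cages. Regress concentration on each animal's measured intake around the collection. With gavage, check dosing records, suspension mixing and the timing of collection.

Next comes biology. Absorption, enzyme induction, gut flora and the split between urine and feces all vary between animals. Look for clustering by sex, cage, litter and collection day, and include those that matter in the model. Try the molar sum of the metabolites too. If it fits much better, animals are dividing the dose differently between pathways, and the sum is your better marker.

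The third candidate is sample-specific assay error, such as incomplete conjugate hydrolysis or, with LC-MS, ion suppression. The fixes are more enzyme or longer incubation, greater dilution, and isotope-labeled internal standards added before preparation.

The quickest test is to prepare fresh aliquots from three high and three low animals in one dose group, running each as usual, diluted fivefold and spiked, plus a longer hydrolysis if applicable. Disagreement beyond about 20% points to the method. If the results hold, collect on three days from the same animals. Stable rankings indicate lasting individual differences, while shuffled rankings indicate daily variation that averaging will reduce.

If nothing turns up, accept the scatter, since an R² of 0.6 is ordinary for a urinary biomarker. Keep concentration unless urine volume varies with dose or you need amounts for mass balance. Fit on log scales if spread grows with dose, report the slope with its confidence interval, and use the marker to compare groups rather than estimate individual doses.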